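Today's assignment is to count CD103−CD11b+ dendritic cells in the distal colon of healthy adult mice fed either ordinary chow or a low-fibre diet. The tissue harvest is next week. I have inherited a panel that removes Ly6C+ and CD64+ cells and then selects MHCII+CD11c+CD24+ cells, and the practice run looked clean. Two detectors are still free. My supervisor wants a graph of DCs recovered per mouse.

Those detectors should go to CD14 and CD26. CD64 exclusion lets through atypical colonic macrophages, which also lack F4/80, CD88 and CX3CR1. Together with a genuine CD14+ DC subset, they form about 30% of my final gate, so rejecting all CD14+ cells would undercount DCs. On a CD14 versus CD26 plot, I will keep both CD14−CD26+ and CD14+CD26+ cells and leave out the CD14+CD26− macrophages. Each mouse's DC number will be its parent gate count times its own fraction in those two DC gates, since diet might shift the mixture.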